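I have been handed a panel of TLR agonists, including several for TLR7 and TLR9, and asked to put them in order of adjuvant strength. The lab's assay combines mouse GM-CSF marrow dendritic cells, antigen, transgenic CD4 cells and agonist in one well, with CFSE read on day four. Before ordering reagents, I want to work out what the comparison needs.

My first thought is that these DCs prime well already, and the agonist never leaves the well. It will induce nitric oxide and prostaglandin E2, so an active compound could score below antigen alone.

Could I just inhibit NO synthase? That would leave PGE2 working, and I might mistake the feeble rescue for a lack of suppression. I need four arms from the outset: solvent, 40 μM L-NMMA, 10 μM indomethacin, and the pair. Each gets its own antigen-only denominator, since the drugs improve that response too. I'll also count dead CD4 cells, with and without antigen, and order Griess reagent and a PGE2 ELISA.

I mustn't then treat the doubly inhibited order as the truth. It shows stimulation with the brakes released, but an agonist that suppresses less and induces less of both mediators may do better in an animal. That association is only thinly supported. I'll present stimulation and suppression separately and ask for T cell expansion in mice, around day eleven, before naming a winner.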